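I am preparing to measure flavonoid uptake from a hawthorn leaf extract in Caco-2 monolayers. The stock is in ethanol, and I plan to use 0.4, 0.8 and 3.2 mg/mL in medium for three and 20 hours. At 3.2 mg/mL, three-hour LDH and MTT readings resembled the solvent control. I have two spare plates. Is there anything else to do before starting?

Use those plates to test the lower doses. An ethanolic extract can appear harmless where it precipitates, yet damage membranes at a quarter or an eighth of that concentration.

1. Prepare seven twofold dilutions in ethanol, adding equal volumes to medium to give 0.05–3.2 mg/mL. Run them together with vehicle and full-lysis wells.

2. Measure LDH at both times, since longer contact can make lower doses harmful. Percentage release equals 100 × (treated − vehicle) / (lysis − vehicle).

3. For each time, read upward and keep only doses below the first that exceeds 10%. Go lower if 0.05 fails. Neither recovery further up nor a strong MTT signal excuses leakage.

4. Briefly spin cell-free mixtures at low speed, reading absorbance at 370 nm before and after. If 100 × (before − after) / before climbs with dose, material is precipitating. Removing it will not rescue those doses.

5. Spike lysate with extract to check for assay suppression, and later confirm LDH in the uptake wells.

Evidence for this reversal is limited, and your series will show whether hawthorn behaves this way.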